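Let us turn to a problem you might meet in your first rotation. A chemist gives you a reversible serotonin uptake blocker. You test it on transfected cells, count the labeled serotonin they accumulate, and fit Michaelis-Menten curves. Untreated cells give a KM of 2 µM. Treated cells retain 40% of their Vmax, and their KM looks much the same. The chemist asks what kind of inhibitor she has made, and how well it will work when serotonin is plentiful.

For now, tell her "apparently noncompetitive," and warn that IC50 may drop severalfold at high serotonin. A KM interval from inhibited uptake can span fivefold, leaving plenty of room for an unnoticed decrease.

Why might serotonin help a blocker? Idle transporters face outward. Busy ones queue facing inward, waiting on the slow potassium-bound return. A compound that prefers this shape now has more of it to bind.

First, and above all, run complete inhibition curves side by side at 0.1, 2 and 10 µM serotonin. Keep uptake linear and copy the saturation assay's preincubation, since earlier substrate exposure may alter the shift.

Second, divide the low-serotonin IC50 by the high-serotonin IC50, and attach a confidence interval. Competitive inhibition predicts roughly 0.2, pure noncompetitive 1, and uncompetitive 20. Something like 3 suggests mixed binding.

Third, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]). Kic describes the resting transporter and Kiu the saturated one. They predict potency, but you need a transport cycle model to turn them into state affinities.

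Fourth, revisit your saturation curves. With fraction f of Vmax left, relative KM should be f + (1 − f)Kiu/Kic. Our f is 0.4, so a Kiu/Kic of one quarter would predict 0.55. An interval covering both 0.55 and 1 decides nothing. If it excludes the prediction, examine equilibration and protocol differences.

Fifth, compare radioligand displacement in sodium and in potassium. In potassium, expect outward-preferring compounds to weaken roughly tenfold, mixed ones to change little, and uncompetitive ones to strengthen roughly tenfold.

Finally, plot reciprocal radioligand binding against inhibitor at several serotonin concentrations. Parallel lines mean that serotonin and inhibitor exclude each other, which is possible even with uncompetitive transport inhibition.

Treat these sizes as guides, because they rest on very few compounds at one transporter. Another rate-limiting step, altered ion gradients or irreversible binding can break the argument, so trust her compound's own curves.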